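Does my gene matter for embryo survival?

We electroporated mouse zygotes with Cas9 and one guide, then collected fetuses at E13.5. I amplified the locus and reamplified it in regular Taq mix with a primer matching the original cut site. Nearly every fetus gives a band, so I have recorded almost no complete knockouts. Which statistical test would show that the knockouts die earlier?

Best answer: Such bands arise whenever Taq extends your primer, which at 1.5 mM MgCl₂ can include priming on small indels. Your missing knockouts may be among those fetuses.

Before testing lethality, run wild type and known one-base mutants through both an annealing gradient and a fine magnesium titration. Heat can suffice at 16–30 cycles, but labs differ, so check. A narrow range near 0.8–1.0 mM can silence mutants for 40–45 cycles while detecting roughly 1% wild type. Retype where only wild type amplifies, sequence the negatives that gave first-round product, and recount.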